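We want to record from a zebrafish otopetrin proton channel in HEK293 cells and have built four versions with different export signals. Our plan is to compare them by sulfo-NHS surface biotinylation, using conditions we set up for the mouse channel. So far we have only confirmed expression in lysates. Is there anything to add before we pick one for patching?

First establish that the fish construct itself can be labeled, because hidden lysines can make a delivered channel look absent. Look for predicted extracellular lysines that are exposed, clear of the membrane and free of salt bridges. Then test a known surface version against an ER-retained one. If either check fails, use confocal colocalization with EGFP-CAAX, scoring the fraction of above-threshold marker intensity that falls in pixels also above threshold for your tagged channel. Act on large differences across transfections, once plasma membrane fractionation confirms them against the retained control.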